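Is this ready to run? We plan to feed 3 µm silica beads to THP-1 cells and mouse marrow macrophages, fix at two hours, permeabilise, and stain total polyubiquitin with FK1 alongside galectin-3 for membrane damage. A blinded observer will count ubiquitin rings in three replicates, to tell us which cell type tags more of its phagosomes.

Your count depends on an outline being visible inside two different kinds of cell. An outline shows only when it exceeds what lies beside it, so a probe that lights up one interior more than the other makes the test stricter there. FK1 stains cytosol too. If THP-1 cytosol is brighter, those cells could seem to tag fewer phagosomes, and neither blinding nor galectin-3 would expose the error.

For beads this is an untested suspicion. Legionella vacuoles can usually be scored in intact marrow macrophages and U937 cells, at about 55–80% positive, though reports of masking in U937 conflict.

Add a pilot in intact cells of each type, with wild-type Legionella as the positive control and dotA as the negative. Compare the cytosol at the same unsaturated settings, and go ahead if the controls are distinct. If cytosolic staining swamps the positive, break both cell types gently, with protease and deubiquitinase inhibitors present, and stain phagosomes spun from the postnuclear supernatant onto coverslips. Include a membrane marker so that bare beads aren't counted as negatives.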